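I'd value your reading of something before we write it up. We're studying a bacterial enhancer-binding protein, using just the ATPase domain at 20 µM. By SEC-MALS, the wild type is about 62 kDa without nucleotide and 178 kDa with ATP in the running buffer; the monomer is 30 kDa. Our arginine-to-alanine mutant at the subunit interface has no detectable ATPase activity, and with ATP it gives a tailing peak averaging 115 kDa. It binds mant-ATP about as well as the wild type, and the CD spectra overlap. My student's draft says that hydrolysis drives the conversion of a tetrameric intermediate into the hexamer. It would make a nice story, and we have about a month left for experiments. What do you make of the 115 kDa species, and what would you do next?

My best bet is that 115 kDa is an average over exchanging dimers and larger oligomers, given the tailing. The arginine could stabilise the interface directly, so lost activity may be a consequence of poor assembly. Neither a tetramer nor a requirement for hydrolysis is established yet.

I'd spend the month as follows:

1. Run both proteins at 5, 20 and 80 µM with ATP. Mass rising with concentration indicates exchange, whereas a plateau near 120 kDa suggests a tetramer.
2. Test wild type with ADP, AMP-PNP and ADP-beryllium fluoride. Hexamers would show that hydrolysis is unnecessary, although failure is inconclusive.
3. Start a Walker B mutant now, to test assembly with ATP and an intact interface.

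If a tetramer still looks plausible, try native MS. Calling it an intermediate would also need kinetics.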